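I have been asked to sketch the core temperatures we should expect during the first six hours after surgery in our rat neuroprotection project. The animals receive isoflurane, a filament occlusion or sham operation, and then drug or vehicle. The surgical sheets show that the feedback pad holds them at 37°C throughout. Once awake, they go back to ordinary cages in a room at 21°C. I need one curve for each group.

The usual sketch stays at 37°C for shams and climbs toward 39°C for strokes, but that overlooks what happens once the pad is gone. Isoflurane dilates skin vessels and suppresses heat production, and regulation can remain impaired after the gas clears.

So I will draw a fall to roughly 34.5°C about 45 minutes after waking, even for vehicle shams, followed by an approximate return toward 37°C over a few hours. My group means should be slightly shallower, because individual troughs will not coincide.

I have no grounds for canceling that dip with fever. Even with warming, hypertensive rats may run only 37–38°C after occlusion, and fever depends on whether ischemia reaches the hypothalamus. Still, my expectation of cooling rests on limited evidence from rats without stroke, so I will mark the stroke curves as provisional.

To check them, I will request a pilot with implanted loggers reading every five minutes. I will also propose placing cages half over a 37°C mat for six hours, since cooling itself protects the brain.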